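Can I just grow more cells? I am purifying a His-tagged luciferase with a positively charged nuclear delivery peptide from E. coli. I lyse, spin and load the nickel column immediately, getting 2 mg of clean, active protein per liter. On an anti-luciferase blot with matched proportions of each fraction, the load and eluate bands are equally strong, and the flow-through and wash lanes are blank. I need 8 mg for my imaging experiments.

Protein that fails to bind nickel turns up in the flow-through and wash. That often happens with cationic fusions, possibly through tag masking, and is the reason to try incubating unclarified lysate in 0.2% sarkosyl for 15–18 hours at room temperature. Your blot shows that those fractions are empty and the eluate accounts for the load, so there is no binding loss for detergent to recover. Yes, grow more cells. Five liters should leave a margin. Keep your usual procedure and make sure the resin has enough capacity.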